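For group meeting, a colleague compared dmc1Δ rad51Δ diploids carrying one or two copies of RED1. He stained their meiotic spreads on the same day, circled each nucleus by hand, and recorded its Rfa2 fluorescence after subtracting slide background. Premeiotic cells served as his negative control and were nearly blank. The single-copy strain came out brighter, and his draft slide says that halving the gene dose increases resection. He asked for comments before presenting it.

Circling whole nuclei treats all RPA as resected DNA, but it also captures large DAPI-poor clumps, which become more frequent with less Red1 and need no resection. Blank premeiotic cells cannot exclude them. He should add rad50S versions of both genotypes, where breaks form but stay unresected, and set area and DAPI cutoffs there. He should then tally clumps separately and remeasure only the chromatin outside them, discarding no clump-bearing nuclei. That masking is unproven, so rad50S must drop near baseline, and his resection claim should await a hotspot Southern blot.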